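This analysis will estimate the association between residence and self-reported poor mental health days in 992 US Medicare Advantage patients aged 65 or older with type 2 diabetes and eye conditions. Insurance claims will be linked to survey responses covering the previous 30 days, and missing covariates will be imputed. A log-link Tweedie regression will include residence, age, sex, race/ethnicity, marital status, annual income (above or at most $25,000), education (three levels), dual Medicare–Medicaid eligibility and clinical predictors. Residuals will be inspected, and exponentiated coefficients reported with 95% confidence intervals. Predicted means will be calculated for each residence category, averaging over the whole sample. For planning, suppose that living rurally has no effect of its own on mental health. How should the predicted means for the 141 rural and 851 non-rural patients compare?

Rural and non-rural patients may differ in income, education, dual eligibility and health, so their raw means could differ without any effect of residence. The predicted means, however, assign all 992 patients first to one residence category and then to the other. Both averages use the same covariate distribution, and with a log link and no interactions, their ratio equals the exponentiated residence coefficient exactly.

What might fail to cancel is disadvantage within the measured categories, since income is split only at $25,000. Education and dual eligibility capture part of that remainder. As a rough illustration, an unmeasured hardship that raises poor days by 50%, and affects 30% of rural versus 20% of otherwise similar non-rural patients, would produce a ratio of only about 1.05. Sampling error is much larger: if the outcome's standard deviation is about twice its mean, these group sizes give a standard error near 0.18 on the log scale. Residual confounding would have to be unusually strong to rival that.

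The two predicted means should therefore be approximately equal, with a ratio near 1 and a 95% interval of roughly 0.7 to 1.4. The rural mean will be less precise, and a chance gap of 10–20% in either direction would be unremarkable.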